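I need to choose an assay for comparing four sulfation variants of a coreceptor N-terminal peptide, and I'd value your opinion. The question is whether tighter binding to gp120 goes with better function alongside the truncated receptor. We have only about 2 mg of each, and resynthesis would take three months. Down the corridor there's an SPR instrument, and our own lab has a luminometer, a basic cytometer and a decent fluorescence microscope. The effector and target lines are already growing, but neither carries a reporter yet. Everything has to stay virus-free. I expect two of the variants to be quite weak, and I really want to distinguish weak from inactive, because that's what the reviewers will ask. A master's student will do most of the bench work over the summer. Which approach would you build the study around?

I'd build it around a luciferase cell fusion assay, with SPR as the supporting binding measurement. Low background is what separates weak from inactive, and dye assays struggle there because stuck cells resemble fused ones.

Transiently transfect T7 polymerase into one line and a T7-driven luciferase with an IRES into the other, or use Tat and an LTR reporter. Mix about 20,000 of each in 40 µL and read after six to eight hours at 37°C. Have the student optimise on wild-type CCR5 before touching the peptides. Split luciferase is better if you also want kinetics.

Truncated CCR5 seems to engage slowly, and only with peptide bound, so mixing straight at 37°C could hide weak activity. Try first holding the cells for two hours at about 27°C, just too cool for fusion, with peptide present from mixing onwards. The gain depends on the Env, so pilot it with your best peptide. If it helps, use it for all four and report the results as capacity for rescue under favourable conditions.

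Run six threefold dilutions from 200 µM, in triplicate on three days. For a 3 kDa peptide, that uses roughly 0.35 mg. Include no peptide, unsulfated peptide and a fusion inhibitor at each variant's top dose. Call a variant weak if its signal rises with dose and is blockable, and otherwise report it as undetectable up to that concentration. Freeze neutral single-use aliquots and reserve half of each.

For SPR, immobilise gp120 matching your Env and flow peptide with and without soluble CD4, since binding depends on CD4. Use steady-state fits, and budget about 0.4 mg each. If the weak variants don't approach saturation, compare them by competition against your best peptide. With four variants, present the relationship as a rank order.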